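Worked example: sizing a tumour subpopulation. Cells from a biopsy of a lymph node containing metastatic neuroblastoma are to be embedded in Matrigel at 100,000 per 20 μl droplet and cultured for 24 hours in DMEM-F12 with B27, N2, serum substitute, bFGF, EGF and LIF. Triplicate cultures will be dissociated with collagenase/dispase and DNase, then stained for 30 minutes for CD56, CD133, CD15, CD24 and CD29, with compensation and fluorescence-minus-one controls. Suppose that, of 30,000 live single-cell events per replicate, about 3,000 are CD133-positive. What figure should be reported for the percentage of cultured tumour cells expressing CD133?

We can divide 3,000 by 30,000 and get 10%, but we need to follow the cells to see what that denominator contains. We start with a lymph node, where tumour sits among lymphocytes and other normal cells. Nothing sorts them before embedding, and Matrigel traps them all. The medium may favour tumour over longer culture, but many lymphocytes will survive 24 hours. Digestion then releases them, and they pass a live single-cell gate. They may even be enriched, because cohesive tumour cells are more readily lost as clumps.

How much would that matter? If leukocytes made up 5% of events, our figure would barely move. If they made up half, which is quite plausible for a node, and the CD133-positive cells were all tumour, we would have 3,000 out of 15,000, or 20%. Blood or endothelial progenitors could add a few CD133 events, but the denominator is likely to be the much larger error. Compensation and fluorescence-minus-one controls cannot correct it.

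Could CD56 rescue the count? Gating on it would remove most lymphocytes and give us a much better estimate, since neuroblastoma is usually strongly positive. However, NK cells and some T cells also carry CD56, and protease digestion can weaken its staining. The other markers are not tumour-specific either, and our 30,000 events have not been gated for tumour identity at all.

We can therefore report only that about 10% of recovered live cells are CD133-positive. The percentage among tumour cells cannot be determined from these counts and is probably higher. To obtain it, we should add CD45, gate on CD45-negative, CD56-positive cells, ideally confirmed with GD2, and count both the numerator and denominator within that gate.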